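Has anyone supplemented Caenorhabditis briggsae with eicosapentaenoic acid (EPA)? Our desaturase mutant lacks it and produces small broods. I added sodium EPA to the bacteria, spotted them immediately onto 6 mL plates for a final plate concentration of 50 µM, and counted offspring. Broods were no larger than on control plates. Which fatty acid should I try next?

Try EPA again, as the methyl ester. In buffer your salt becomes the same species as the free acid, and in C. elegans a free acid fed this way can miss a rescue that its ester achieves.

For 50 µM, mix 3 µL of 100 mM ester in ethanol into each plate's bacteria just before spotting. This extrapolates from another lipid and species, and the salt's weakness is inferred, so include salt and ethanol-only plates. Don't cross EPA off until you have confirmed uptake in washed animals.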